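A fly geneticist naturally assumes that cells engineered to turn green on becoming mutant are mutant whenever they are green. In older egg chambers, however, normal cells can glow too, probably because the activator overpowers its repressor. Including them makes a strong defect seem mild.

Likewise, an antibody against Ly6G supposedly removes only neutrophils. In allergic mouse lungs, eosinophils also bear Ly6G and can be lost, probably directly, so their effects are misassigned. Each tool reaches more cells once conditions change.

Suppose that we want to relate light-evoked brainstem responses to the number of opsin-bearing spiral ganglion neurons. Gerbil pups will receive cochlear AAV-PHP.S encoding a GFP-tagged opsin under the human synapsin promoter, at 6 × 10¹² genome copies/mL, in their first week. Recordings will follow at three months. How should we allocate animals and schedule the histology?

One selective tool defines the responding population, so any other cells it reaches will be silently included.

- **Selector:** the green switch and the antibody match the promoter.
- **Target:** mutant cells and neutrophils match neurons.
- **Extras:** normal cells and eosinophils match inner hair cells.
- **Error:** any hair cell contribution would be called direct neuronal stimulation.

Despite its neuronal promoter, this vector can label most inner hair cells after neonatal injection in gerbils, possibly through high local dose. Labelling needn't mean that they dominate the response, so reserve a comparison group whose hair cells will be ablated with kanamycin.

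Allow about two weeks for histology, including seven days of decalcification, three in primary antibodies and two in secondaries. Cut 220 µm sections perpendicular to the modiolus, the cochlear core, so that hair cell rows appear with their neurons, and count GFP-positive cells of both types in every recorded ear.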